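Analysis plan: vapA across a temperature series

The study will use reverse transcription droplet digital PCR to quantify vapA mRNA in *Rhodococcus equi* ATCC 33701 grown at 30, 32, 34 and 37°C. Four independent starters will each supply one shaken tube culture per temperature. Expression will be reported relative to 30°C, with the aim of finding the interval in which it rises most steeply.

Every ratio shares the 30°C denominator, so the main requirement is that this reference be grown in glass. Some disposable tubes induce vapA at that temperature, by around 70-fold for strongly inducing polypropylene. This would compress an overall rise of roughly 200-fold to about threefold. Digital counting cannot correct the error, because the additional transcripts are really present.

1. Starters will grow overnight in glass at 30°C and pH 7. The bench protocol will specify glass at all four temperatures, keeping vessel material constant along the curve.

2. Each starter will be diluted to OD600 0.1 in 3 mL portions of brain heart infusion. These will be harvested after 18 hours at 200 rpm.

3. RNA will be treated with DNase and assayed alongside controls lacking reverse transcriptase. Ordinary plasticware is acceptable once the cells are killed.

4. Counts of vapA will be normalized to reference transcripts verified as stable across these temperatures. Each normalized value will then be divided by the 30°C glass value from the same starter.

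5. Ratios will be converted to log2 values. Within each starter, the difference between adjacent temperatures will be divided by their separation in degrees, and these slopes will be averaged across starters.

6. Any proposal to culture in plastic will require a prior lot test, since another brand or polymer may also induce. One starter will supply at least three tubes of that lot and three glass tubes at 30°C, plus a glass positive control at 37°C. The lot will qualify only if its 18-hour digital PCR values match 30°C glass.

7. Qualification cannot certify each individual tube, so every run will retain a 30°C glass culture.

We will anchor the final curve to glass and report the interval with the largest mean slope, together with confidence intervals for all three slopes.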